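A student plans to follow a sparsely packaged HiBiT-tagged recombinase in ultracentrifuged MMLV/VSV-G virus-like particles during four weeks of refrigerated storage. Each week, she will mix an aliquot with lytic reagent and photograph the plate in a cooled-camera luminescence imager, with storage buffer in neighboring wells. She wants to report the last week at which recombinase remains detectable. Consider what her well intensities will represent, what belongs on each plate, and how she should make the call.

**1. How does the light in each well arise?**

HiBiT on the recombinase complements LgBiT in the reagent to form an active luciferase. Concentrated particles of this kind also give lytic signal without any tag, from an unknown source. Buffer misses this contribution. Although only about 1% of a tagged VSV-G signal, it could dominate for sparse cargo and be mistaken for surviving recombinase.

**2. What should she image alongside her samples?**

She needs particles carrying untagged recombinase, produced, concentrated and stored identically. Three independent preparations of each kind is workable. Every week she should image equal volumes of both beside buffer, at her working dilution, and compare the intensities directly. This also shows how much background her own imager registers.

**3. When can she say that recombinase remains?**

If the untagged wells are negligible, she can proceed normally. If they are substantial, she should count a week as positive only when the tagged preparations clearly exceed their spread and immunoblotting confirms the protein. She should report other weeks as not detected above the untagged background.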